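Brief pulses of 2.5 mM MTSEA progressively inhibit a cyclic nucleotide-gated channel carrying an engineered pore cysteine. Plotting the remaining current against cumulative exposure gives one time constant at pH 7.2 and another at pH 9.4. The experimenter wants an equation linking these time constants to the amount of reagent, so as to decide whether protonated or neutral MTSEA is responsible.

Suppose the active species, at concentration C, binds rapidly and reversibly, giving occupancy C/(C + K), where K is the half-saturating concentration. Bound reagent then awaits slow cysteine exposure, at rate 1/τmin. Multiplying and inverting gives

τ = τmin + τmin·K/C.

Dropping C from 10K to K therefore roughly doubles τ, where bimolecular kinetics predicts tenfold. Extra thiolate barely shortens the wait.

This mechanism is unproven, so measure the dependence. Add 0.1 mM measurements at both pH values, regress τ on each species' 1/C with an unconstrained intercept, and prefer whichever gives a single ascending line.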